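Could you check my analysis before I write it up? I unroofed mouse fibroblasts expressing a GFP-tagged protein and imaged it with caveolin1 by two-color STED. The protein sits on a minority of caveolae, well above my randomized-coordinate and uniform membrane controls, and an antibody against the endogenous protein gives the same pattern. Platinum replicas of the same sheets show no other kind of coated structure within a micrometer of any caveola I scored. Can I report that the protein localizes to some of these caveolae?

Yes. Partial overlap misleads when caveolae adjoin clathrin-coated structures, because protein on a clathrin rim blurs into its neighbor and can pass both of your controls. Such a protein and a real partner can each overlap about a fifth of caveolae, which normally calls for clathrin as a third color and scoring each caveola separately.

Your replicas, however, exclude clathrin coats within a micrometer, far beyond STED blur of roughly 50 nm. Keep your two-color analysis, and report the fraction of positive caveolae alongside both controls and the endogenous staining.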